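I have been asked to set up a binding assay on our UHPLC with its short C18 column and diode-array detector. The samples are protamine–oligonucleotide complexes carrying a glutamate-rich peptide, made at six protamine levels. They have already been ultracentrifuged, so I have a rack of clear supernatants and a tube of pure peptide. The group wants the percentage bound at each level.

An acidic peptide can partly stay behind in a reversed-phase system and emerge in the next run, particularly when protamine is scarce. My supernatants contain varying amounts of protamine, while plain standards would have none. Those standards could read low, making me underestimate binding, and more acetonitrile may not help.

So every vial gets the same addition: 10 µL of 1.5 mg/mL protamine per 190 µL, or 75 µg/mL. That covers all supernatants and four standard levels, independently duplicated. Calibrating on pre-spike concentrations, I get percent bound as 100 × (1 − free/applied).

That dose has only qualitative support from one peptide on one system, so I need to test it here. I'll run my top standard with and without protamine, each followed by a protamine-only blank. The blank after the spiked one should be essentially peptide-free. Peak area should also hold steady up to my highest total protamine. If either check fails, I'll add more. I also need clear mixtures, resolved peaks and good recovery of peptide added to a supernatant.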